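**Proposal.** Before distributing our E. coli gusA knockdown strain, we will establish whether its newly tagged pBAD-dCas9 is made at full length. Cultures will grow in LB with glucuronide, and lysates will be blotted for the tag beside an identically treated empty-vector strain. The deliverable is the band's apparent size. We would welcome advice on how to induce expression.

**Review.** Antibody cross-reaction is the obvious concern, but the empty-vector lane will identify host bands.

I also considered whether the inducer could imitate the knockdown, since a reagent that lowers the target in controls leaves little difference to measure. Arabinose at 0.2% does suppress GusA, probably through catabolite repression. For ranking gusA guides I would therefore leave it out and try the promoter's leak, which can give about 100-fold knockdown.

To mislead you, however, that suppression has to enter the measurement. You are asking how far a protein migrates, and low GusA activity cannot change the length of dCas9. Uninduced cultures might simply give you a band too faint to size.

Induce with the customary 0.2% arabinose, grow for about three hours at 37°C, and load equal amounts of cells. Look for a band near 160 kDa, plus the tag, that is absent from the empty-vector lane.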